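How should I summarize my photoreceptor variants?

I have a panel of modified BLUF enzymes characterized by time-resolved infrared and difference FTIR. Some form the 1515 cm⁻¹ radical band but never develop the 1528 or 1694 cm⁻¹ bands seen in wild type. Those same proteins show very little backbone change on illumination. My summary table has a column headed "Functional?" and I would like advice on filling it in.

Assay every variant under continuous light before filling in that column. Run a substrate series, fit v = kcat[E][S]/(KM + [S]), and list kcat, KM and kcat/KM beside the wild-type values. Include absolute dark rates. If your assay is coupled, cross-check it by quenching illuminated reactions and adding the coupling reagents afterward.

Spectra like yours can belong to an enzyme with roughly normal efficiency. Time-resolved infrared sees what one excitation achieves, so it can overlook a rare, long-lived state that accumulates in steady light. FTIR seems to back it up, but sees only what illumination changes. Any protein that was already switched on is invisible, and elevated dark activity would point to that.

For a quick preview, compare flavin absorption in darkness and with the lamp left on. Even a slight red shift is promising, although it proves nothing about catalysis.

There is too little evidence to say how frequently these spectra mislead. Until you have rates, write: "No light state was detected by time-resolved infrared, and backbone changes were small. Activity has not been determined."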